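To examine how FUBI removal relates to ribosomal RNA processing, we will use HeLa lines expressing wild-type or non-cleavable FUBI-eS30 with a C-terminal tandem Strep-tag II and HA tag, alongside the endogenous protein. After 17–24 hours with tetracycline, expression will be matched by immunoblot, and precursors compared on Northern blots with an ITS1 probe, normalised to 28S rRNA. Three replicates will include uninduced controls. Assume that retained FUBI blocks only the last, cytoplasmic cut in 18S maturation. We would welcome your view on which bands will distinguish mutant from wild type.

An ITS1 probe detects precursors that still carry its target sequence, and does not detect mature 18S. With a probe at the 5′ end of ITS1, you should see 47S/45S, 41S, 30S, 26S, 21S and 18S-E. The final cytoplasmic cut, made by NOB1 at site 3, converts 18S-E into 18S, so that is the substrate that should build up. Do use the usual probe immediately next to the 18S boundary, since cytoplasmic 18S-E retains only a short stretch of ITS1.

One concern is that the tag or the extra copy could disturb 40S production regardless of cleavage. Your wild-type line has the same tag at matched expression, so any such disturbance should appear in both lines and be visible against the uninduced controls. To hide the difference, the tag would have to keep nearly all the mutant protein out of precursors. That seems unlikely for a small, flexible tag, and since 18S-E is normally a minor, short-lived pool, stalling even a modest share of new subunits should raise it noticeably. For the same reason, competition from endogenous eS30 should soften the effect without erasing it.

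A second possibility is that stalled particles hold on to assembly factors and indirectly slow nuclear processing over 17 to 24 hours. This could cause smaller changes in earlier precursors, but would not remove the accumulation just before the blocked step.

Expect a stronger 18S-E band, running just above the position of mature 18S, in the induced mutant compared with induced wild type and uninduced cells. Under your assumption, 47S/45S, 41S, 30S, 26S and 21S should stay about the same, so the ratio of 18S-E to 21S or 30S should rise too. Mature 18S should fall only modestly, given existing ribosomes and endogenous eS30, and 28S is a suitable reference.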